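To obtain gas-exchanging cells from adult lung organoids, biologists withdraw growth signals and inhibit LATS kinases. Markers rise strongly, but for unknown reasons the organoids can become compact and hard to separate alive. Keeping the growth signals works better when live cells are needed, although the population is mixed and largely transitional.

Chemists likewise lose by insisting. When acetoacetate-bearing polymers are linked with diaminopropane, too much linker lowers their softening temperature, probably because it forms rings in place of bridges. In each field, a milder treatment serves the final purpose better.

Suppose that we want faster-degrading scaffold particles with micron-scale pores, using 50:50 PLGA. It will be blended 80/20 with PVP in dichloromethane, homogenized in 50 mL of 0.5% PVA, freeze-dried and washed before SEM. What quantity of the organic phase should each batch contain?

This quantity sets the severity of a transformation, and severe conditions can complete a change while spoiling its product. A bath far from saturation resembles the stripped medium or the surplus linker. It should harden particles promptly, but may arrest PVP domains early and leave the pores undersized.

With 85:15 PLGA in the same blend, pore size peaks at 2–2.5% oil to water, beyond dichloromethane's estimated saturation of 1–1.5%. Pores are submicron at 1% and small or absent from 3%. A different grade may shift this peak, so prepare batches with 0.75, 1.0, 1.25 and 1.5 mL. Measure pores on several particles from each, and adopt the volume giving the largest.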